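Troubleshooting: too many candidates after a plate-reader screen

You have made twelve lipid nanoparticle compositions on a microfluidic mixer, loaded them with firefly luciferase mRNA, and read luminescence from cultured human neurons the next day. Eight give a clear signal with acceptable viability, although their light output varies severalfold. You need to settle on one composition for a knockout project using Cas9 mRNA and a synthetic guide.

Remake all eight at small scale with Cas9 mRNA and one chemically modified guide, and let editing decide. Luminescence shows that a single, shorter transcript was translated. A knockout needs a long transcript and a small guide working in one cell, and compositions may handle that mixture differently. A severalfold reporter lead can become an editing deficit. Correcting for saturation will not help, since saturation narrows gaps without changing their order.

Start with equal masses of the two RNAs, totaling 125 ng per 20,000 cells in 100 µL. Add a lower dose and use at least three wells per condition. Sequence the target after about two weeks, because neurons accumulate indels slowly. Divide each candidate's mean indel fraction by that of one reference composition at the same dose and time, and weigh this against viability. Repeat with fresh particles and a new differentiation before scaling up.

The evidence for reversals is narrow and comes from GFP. Your sequencing will show whether luciferase ranked these particular compositions correctly.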